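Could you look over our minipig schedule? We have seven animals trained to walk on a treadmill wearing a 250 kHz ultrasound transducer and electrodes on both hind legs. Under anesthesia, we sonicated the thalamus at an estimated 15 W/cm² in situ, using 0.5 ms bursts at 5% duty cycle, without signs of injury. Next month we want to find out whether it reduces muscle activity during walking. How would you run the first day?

Most people would load the anesthetized settings and start recording. However, an intensity that spares tissue can still make a conscious animal shake its head or lurch, even after equipment training and at a low duty cycle. The cause is unknown, although the scalp does meet the beam before the skull weakens it.

Spend the first day finding a dose for each pig. Deliver about ten seconds of your pulsing while filming. If the pig reacts, turn the intensity down and repeat until it carries on undisturbed. Write down that value and use it for the same pig's off-target control.

Sheep often end up at roughly a third of the anesthetized intensity, so be prepared for something near 5 W/cm² or lower. That estimate rests on limited evidence from a different species, and your own tests must decide.

On later days, randomize on-target, off-target and no-ultrasound sessions. Compare rectified muscle amplitude with baseline in 30-second segments, looking for a small, reversible fall in the opposite leg that the controls lack.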